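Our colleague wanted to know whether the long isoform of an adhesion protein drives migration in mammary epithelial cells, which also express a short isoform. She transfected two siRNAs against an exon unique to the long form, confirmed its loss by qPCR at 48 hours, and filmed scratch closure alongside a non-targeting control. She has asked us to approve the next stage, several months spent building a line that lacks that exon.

That investment depends on a transcript she has not measured. An siRNA matching only the long form often reproducibly raises or lowers the short form, usually by less than the target changes. The direction depends on the siRNA, so any migration effect could reflect extra short form, an altered balance, or loss of both.

Before building the line, she should test four long-form siRNAs separately, since two can agree on a phenotype that others fail to reproduce. She should include short-form knockdown, a pool against both forms, and independently transfected non-targeting controls.

In three independent transfections, she should assay both isoforms and a shared region for every siRNA. Using 2^(−ΔΔCt), she can obtain the long-form level T and short-form level S, then compare closure with T, S and T/S. Recurring short-form shifts beyond control variation are real, but an siRNA remains usable if T is clearly below both 1 and S.

The new line is best justified if the phenotype persists whichever way S moves and differs from that of short-form knockdown. Otherwise, sibling changes and off-target effects remain possible explanations.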